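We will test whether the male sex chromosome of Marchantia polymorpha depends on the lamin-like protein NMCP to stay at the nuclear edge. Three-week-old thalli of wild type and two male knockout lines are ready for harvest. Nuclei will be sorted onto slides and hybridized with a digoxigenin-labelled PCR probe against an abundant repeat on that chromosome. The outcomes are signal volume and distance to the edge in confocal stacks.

**Fixation.** All lines will start at 0.1% formaldehyde (125 µL of 16% stock in a final 20 mL) for 30 minutes under vacuum. Stronger fixation might seem safer for fragile nuclei, but a dose that suits wild type can abolish the knockout's signal, even at an abundant repeat.

**Pilot.** Support for 0.1% is only qualitative, so each line will be tested at 0.1%, 0.3% and 1%, with time and temperature constant. We will select intact nuclei by DAPI and then count the fraction with signal. We will adopt one concentration that gives intact outlines and high, comparable detection in all lines.

**Controls.** Wild type must retain its compact, peripheral locus. Nuclear size and shape will be compared before and after hybridization to check for damage confined to the knockouts. Any blank line will be probed on chromosome spreads fixed in 3:1 ethanol and acetic acid. Signal there excludes target loss and will prompt less formaldehyde.

**Analysis.** Volume and edge distance will be compared only between identically fixed samples, with diffuse signals included and detection rates reported.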